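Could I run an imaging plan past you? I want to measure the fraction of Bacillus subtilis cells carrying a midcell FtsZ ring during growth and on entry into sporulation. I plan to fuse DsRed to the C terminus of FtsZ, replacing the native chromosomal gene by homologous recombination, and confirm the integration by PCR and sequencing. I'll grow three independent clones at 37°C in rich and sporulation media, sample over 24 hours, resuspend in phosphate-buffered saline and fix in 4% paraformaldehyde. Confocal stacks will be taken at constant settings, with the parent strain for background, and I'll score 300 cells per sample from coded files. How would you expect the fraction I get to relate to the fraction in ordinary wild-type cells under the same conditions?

The choice of DsRed stops me, because it is an obligate tetramer and you are putting it on the only copy of an essential, polymerising protein. Would FtsZ tolerate that? Its C-terminal tail binds FtsA, SepF and other division partners, and even a monomeric tag there can impair function. A tetrameric tag can also crosslink filaments that need to exchange subunits within seconds, and you would have no untagged FtsZ to dilute the effect.

So I wouldn't expect your fraction to represent wild type. You may get no correct replacements, or recover filamentous cells with aggregates and misplaced rings, while healthy-looking clones could carry suppressors. Disturbed polar division would compromise the sporulation samples too. Original DsRed also takes many hours to mature, against a doubling time of roughly 25 minutes in rich medium, so brightness will vary with growth phase.

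I'd guess you would score too few normal midcell rings during growth, but stalled rings could push the count upwards, so there is no dependable correction. Sequencing, independent clones and blinding won't remove a defect that every clone shares.

I'd keep native ftsZ and express a little FtsZ fused to a fast-maturing monomer, such as mNeonGreen, from an ectopic locus. Check growth, cell length and spore yield against the parent. Since you are fixing cells anyway, anti-FtsZ immunofluorescence on the parent would give you the wild-type comparison, ideally with fixation directly in the medium.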